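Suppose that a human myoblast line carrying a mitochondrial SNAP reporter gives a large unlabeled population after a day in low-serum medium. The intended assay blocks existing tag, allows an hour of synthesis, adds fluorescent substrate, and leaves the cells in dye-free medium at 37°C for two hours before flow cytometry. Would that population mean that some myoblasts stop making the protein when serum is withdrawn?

**Possible cause:** The cells may have made the protein and degraded it before acquisition. In activated mouse CD8+ T cells with Oregon Green-labeled OMP25-SNAP, autophagy erases new label from a subset during a rest this long. That is a reason to check myoblasts.

**Check:** Label cells from both serum conditions and acquire directly after washing, keeping them cold as a precaution. They should be clearly brighter than both untagged cells and cells stained immediately after blocking. If separation is poor, first try washing more or lowering the dye concentration.

Put the remaining cells at 37°C with vehicle or 20 nM bafilomycin A, and sample at 30, 60 and 120 minutes. Calculate specific signal as the median minus that of untagged cells at the same time, then express it as a fraction of the initial signal.

**Interpretation:** Cells that start positive and turn negative did synthesize the reporter. Even partial protection by bafilomycin indicates that lysosomes contribute to the loss.

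**Action:** Score synthesis from the earliest clean sample, and restore the two-hour rest only where specific signal proves stable.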